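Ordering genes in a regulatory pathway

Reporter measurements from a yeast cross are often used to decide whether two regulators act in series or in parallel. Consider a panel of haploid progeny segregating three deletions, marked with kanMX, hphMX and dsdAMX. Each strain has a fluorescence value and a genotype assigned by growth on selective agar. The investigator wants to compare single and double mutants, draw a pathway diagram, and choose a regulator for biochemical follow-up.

A diagram drawn straight from these assignments may omit real connections or include false ones. The weak point is dsdAMX, whose plate calls can be wrong considerably more often than those of antibiotic markers. For balanced alleles, random symmetric misclassification at rate e scales the locus's effect and interactions by approximately 1 − 2e. One wrong call in five would remove about two fifths of the signal. If sickly strains are preferentially miscalled, spurious interactions can appear.

Ordinary safeguards offer little protection. Replicate pins share systematic faults, the parents represent only two genotypes, and false positives offset false negatives in segregation counts. The locus therefore requires independent molecular confirmation.

1. Score all the plates, regarding growth or failure on D-serine as a preliminary result.
2. Amplify the dsdAMX locus from every segregant, sampling the stock used for fluorescence measurements. A common flanking primer, a cassette primer and a native-gene primer should produce a different length for each allele. Run both parents and a template-free control alongside.
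3. Repeat blank reactions. When both products appear, streak for single colonies and examine ploidy.
4. Verify the antibiotic loci by PCR in about 30 strains representing all classes, and type the full panel at any locus with confirmed errors. A clean sample of n strains gives a 95% upper limit of about 3/n.
5. Inspect any expression or sequencing data for signal above background from supposedly deleted genes.
6. Compare plate and molecular calls by error direction, plate and genetic background, and retest discordant strains from single colonies.
7. Preserve both sets of calls beside the final assignments. Treat unresolved cases as missing, reassess segregation, and only then compare mutant classes.

Little evidence exists on how widespread these errors are, and their cause is unsettled. A laboratory can return to plate scoring once it agrees with PCR across its own genotypes and medium. Fully sequenced panels need no additional PCR.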